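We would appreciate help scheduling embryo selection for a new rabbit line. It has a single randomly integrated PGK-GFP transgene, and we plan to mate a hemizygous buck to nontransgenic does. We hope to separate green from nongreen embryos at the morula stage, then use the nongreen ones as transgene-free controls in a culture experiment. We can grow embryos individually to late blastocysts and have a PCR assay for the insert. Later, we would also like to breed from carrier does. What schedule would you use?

Spend the first collection finding out when green fluorescence identifies carriers. In mouse embryos, two paternally inherited PGK reporters start out weak: mKO2 at Pou5f1 until the 8-cell stage, and EGFP at Sox2 until the blastocyst stage. Those timings cannot be assumed for a random insertion in rabbits. If your line also starts slowly, though, some of your supposedly transgene-free morulae will be carriers.

1. Use the planned buck and noncarrier does, so that roughly half the embryos inherit the insert.
2. Put each embryo in a numbered drop. Make the morula stage your first observation, since that is when you want to sort.
3. Photograph each embryo then and daily through the late blastocyst stage, without changing illumination, exposure or gain.
4. Score every image as bright or dark while the genotypes are still unknown.
5. Run the insert PCR on every embryo, then line up the genotypes with each day's scores. Pay most attention to carriers that you called dark.
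6. Sort morulae in future if their scores match the PCR results. If the match appears only later, move the sort to that stage or genotype each experimental embryo. If it never appears, choose another marker.

Once sorting is routine, record the green fraction from each collection. Its expected value is the transmission probability multiplied by the fraction of carriers detected. For example, normal transmission with only four fifths of carriers visible would give 40 percent green embryos. If your counts consistently fall short of half, genotype the dark pool.

Carrier does need a separate pilot. Fluorescent protein deposited in an egg can label an embryo that did not inherit the transgene, so in that cross you must also look for bright noncarriers.

Start with the buck's pilot, and set your sorting day from its results.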